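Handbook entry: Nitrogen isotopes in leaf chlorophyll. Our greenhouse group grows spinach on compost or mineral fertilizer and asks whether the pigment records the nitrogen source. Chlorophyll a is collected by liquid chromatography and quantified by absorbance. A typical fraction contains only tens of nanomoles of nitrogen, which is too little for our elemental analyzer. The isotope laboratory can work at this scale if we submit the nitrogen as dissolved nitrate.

1. Dissolve 2.0 g of sodium hydroxide and 1.35 g of recrystallized potassium persulfate per 100 mL. The resulting 0.5 M base matters most, because the 0.05 M persulfate consumes about 0.1 M hydroxide as it breaks down. This mixture converts even dried, water-insoluble vanadyl octaethylporphine almost fully without ultraviolet light. Poor yields from milder recipes probably come from inadequate base, although the mechanism is not settled.

2. Take one mole of pigment for every four moles of nitrate wanted, such as 8 nmol for 32 nmol. Allowing for a borrowed yield of a tenth could give ten times too much.

3. Irradiate leaf fractions with ultraviolet light for six hours in dichloromethane, keeping some splits untreated for step 7. The case for omitting this step rests on pure standards and does not yet cover natural extracts, other metal complexes, or much heavier organic loads.

4. Start procedural blanks and vanadyl octaethylporphine standards alongside the samples. Keep solvent volumes small and match them in the blanks, since chromatography and irradiation solvents can supply most of the contaminating nitrogen.

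5. Dry everything completely in combusted vials, because leftover solvent can consume oxidant. Add about 1 mL of reagent, close tightly, and autoclave. Begin with a cycle of 55 minutes at 120°C.

6. Determine nitrate by chemiluminescence and calculate yield as (moles of nitrate − moles of blank)/(4 × moles of pigment). Incomplete conversion can bias δ15N. If recovery is poor, examine the reagent's alkalinity before concluding that the pigment film failed to dissolve.

7. Compare the irradiated and untreated splits after isotope analysis by the denitrifier method. Drop irradiation if both yield and δ15N agree, since it then only adds time and blank.

8. Compare the standards with elemental analyzer values for the bulk powder to test accuracy. Aim for agreement within 0.4‰.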